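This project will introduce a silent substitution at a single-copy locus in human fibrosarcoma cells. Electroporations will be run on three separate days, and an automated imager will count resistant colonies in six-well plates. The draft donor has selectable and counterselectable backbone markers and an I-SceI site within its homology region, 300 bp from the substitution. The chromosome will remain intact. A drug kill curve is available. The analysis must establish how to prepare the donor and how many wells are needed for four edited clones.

The default will be circular donor cleaved inside the cell. Digesting beforehand supplies free ends, but may give only about a third as many colonies and few or no targeted clones. Support for this expectation is limited to one line, locus and protocol, so a pilot will check it.

1. We will move the cut about 1 kb from the substitution, with homology on both sides. At the draft spacing, most targeted clones would probably lose the edit. The best distance remains uncertain.

2. Each day, we will electroporate 10 micrograms of circular donor with about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL. Parallel samples will receive pre-cut donor or uncut donor without nuclease. Empty vector will equalize total DNA, so that a carrier effect cannot pass for an effect of donor form.

3. We will seed several densities under selection. About 500 cells per sample, spread over a drug-free plate, will give plating efficiency as colonies divided by cells seeded.

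4. Using densities at which the imager resolves individual colonies, we will calculate integration frequency = resistant colonies / (cells plated × plating efficiency). Conditions will be compared within each day.

5. We will calculate wells = desired edited clones / (integration frequency × viable cells per well × targeted fraction × retention fraction). Provisional assumptions of 0.001, 20,000, 0.001 and 0.5 give 400 wells for an average of four clones. We will update the frequency after the pilot and add a margin for chance. Tripling the cells for pre-cut donor might restore colony numbers without restoring targeting.

6. Candidates must show both junctions by PCR, loss of the unmodified locus product and the substitution by sequencing. One junction is insufficient because a donor can copy flanking sequence and integrate elsewhere.

7. Because targeting creates a duplication, we will counterselect for backbone loss and sequence again before accepting a clone.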